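Does a stronger stimulus always work better? Fly geneticists use heat to switch on a gene that starts DNA replication in salivary gland nuclei. At 35 °C the nuclei start nearly together, but at 37 °C they straggle, probably because they recover unevenly from heat-blocked transcription. Eventually all replicate, disguising the poorer timing. A step can overshoot its optimum while a broad measure of success stays high.

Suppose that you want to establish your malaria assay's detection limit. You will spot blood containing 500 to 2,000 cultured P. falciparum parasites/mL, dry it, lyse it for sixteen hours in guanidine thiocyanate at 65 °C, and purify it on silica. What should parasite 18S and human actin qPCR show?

Your incubation is the counterpart of the hotter shock, and actin of the eventual replication. Although the mechanism here is unknown, the outcome is predictable: expect good actin and weak or absent parasite signal, with losses of perhaps thirtyfold or more. You would wrongly blame the PCR for poor sensitivity.

Overnight lysis sacrifices scarce parasite DNA even while it improves host recovery, so we advise shortening the time and keeping the temperature. Make sure that the lysis buffer contains 16.7% isopropanol, shake for one hour, purify at once, and optimise on parasite Ct alone. At 2,000 parasites/mL in a 50 µL spot, expect roughly Ct 30, but establish your own reference value.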